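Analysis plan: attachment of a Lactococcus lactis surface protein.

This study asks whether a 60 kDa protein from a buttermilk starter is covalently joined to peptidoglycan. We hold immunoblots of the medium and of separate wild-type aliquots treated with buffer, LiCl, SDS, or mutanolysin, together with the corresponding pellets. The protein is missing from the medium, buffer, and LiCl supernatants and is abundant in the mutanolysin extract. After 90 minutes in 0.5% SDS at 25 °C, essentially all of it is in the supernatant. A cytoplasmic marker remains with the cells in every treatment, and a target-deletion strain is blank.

The natural first approach is to see which treatments release the protein and classify it accordingly. That approach is valid for these data, and we will use it.

It becomes unreliable when a protein withstands both salt and detergent and appears only after wall digestion. Tight binding or trapping can produce that pattern without any sortase, so a claim of anchoring then requires genetic controls or linkage chemistry. Our protein, however, is released by room-temperature SDS, which cannot cleave a covalent link to peptidoglycan. The conclusion will rest on that successful extraction.

The analysis will proceed in five steps.

1. We will identify the target band by its size and its absence from the deletion strain.
2. We will calculate the cell equivalents in each lane as optical density multiplied by the culture volume represented, and rerun any unequally loaded samples.
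3. We will measure background-subtracted band intensities on unsaturated exposures. For each treatment, the released fraction will be the supernatant signal divided by the sum of the supernatant and pellet signals.
4. We will compare each wash with buffer alone and present the cytoplasmic marker alongside, to show that lysis does not account for the release.
5. We will report all treatments together. The negative LiCl result does not conflict with the SDS result, because the two reagents disrupt different interactions and release by either is sufficient. The mutanolysin band is also compatible, because removing the wall can liberate non-covalently held proteins.

Provided that the loading checks hold, we will describe the protein as "extractable from intact cells with mild detergent and not covalently bound to the cell wall." We will make no claim about which envelope component retains it. Neither sortase mutants nor mass spectrometry are needed for this conclusion, and none are scheduled.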